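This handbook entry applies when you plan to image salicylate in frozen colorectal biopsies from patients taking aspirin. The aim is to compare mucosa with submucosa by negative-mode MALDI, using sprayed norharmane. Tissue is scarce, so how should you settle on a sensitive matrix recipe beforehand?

The usual first move, a tenfold additive screen, can miss peracetic acid's benefit. On mouse liver and kidney, 5 mM raises spotted salicylate signal roughly 1.5- to 3-fold, 1 mM does little, and 10 mM cancels the gain.

1. Spot adjacent aspirin-free sections equally with 1 mM salicylate, because human colon needs its own check.
2. Spray with and without 5 mM, three times each, to reveal scatter in raw m/z 137.02 intensity.
3. Without a clear gain, check the stock, then try 2, 3.5 and 7 mM, since the optimum may differ.
4. Adopt a reproducible winner, or otherwise use plain norharmane.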